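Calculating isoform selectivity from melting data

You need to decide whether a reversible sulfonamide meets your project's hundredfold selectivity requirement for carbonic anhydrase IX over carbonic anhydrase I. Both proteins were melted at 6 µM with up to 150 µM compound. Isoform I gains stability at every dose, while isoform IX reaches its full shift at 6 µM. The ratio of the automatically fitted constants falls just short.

A picomolar binder's Tm can stop rising at one equivalent, possibly through slow dissociation, although equilibrium models expect further gains. Fitting that plateau can hide roughly tenfold in selectivity. Keep the isoform I fit. For IX, measure active protein and make the ligand-depletion model pass through only the ligand-free and first saturated points. Evidence for this correction is limited, so repeat at pH 5, where binding weakens. Correct both Kd values for sulfonamide and zinc-bound water protonation, and rely on the revised neutral-pH ratio only if these intrinsic constants match within about twofold.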